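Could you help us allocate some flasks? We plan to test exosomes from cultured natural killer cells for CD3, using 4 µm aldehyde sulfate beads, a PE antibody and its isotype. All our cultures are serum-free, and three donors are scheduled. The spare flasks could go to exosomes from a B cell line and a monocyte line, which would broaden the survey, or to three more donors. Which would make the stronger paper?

Reviewers usually ask first about vesicles from serum, but your medium has none.

I would look instead at how you define zero: one probe supplies the measurement, and a different probe supplies its background. Each probe has its own tendency to cling to a material. Whenever the real one clings more than its stand-in, the excess is counted as target, and replication reproduces that error faithfully.

Here, an anti-CD3 that is stickier than its isotype could have six donors agreeing on an antigen that none of their exosomes carry. Such false staining occurs on the larger microparticles. For your exosomes it is a suspicion, which the two lines would let you test.

So give the flasks to the lines. Staining above isotype can occur without antigen, and you need to see what this very antibody does on vesicles that lack it. Confirm that both lines are CD3-negative, and make several exosome preparations exactly as you do for the donors. Stain equal amounts with the same filtered, titrated antibody at one concentration. Subtract the fluorescence of the negative exosomes, and claim CD3 only if the remainder consistently exceeds the variation among those preparations.

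Also try the antibody on blocked beads without vesicles, since labs differ on whether blocking keeps antibodies off latex. If that background persists, try staining and washing the exosomes before coupling, with antibody alone processed alongside. Keep the B cell and monocyte exosomes in either version.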